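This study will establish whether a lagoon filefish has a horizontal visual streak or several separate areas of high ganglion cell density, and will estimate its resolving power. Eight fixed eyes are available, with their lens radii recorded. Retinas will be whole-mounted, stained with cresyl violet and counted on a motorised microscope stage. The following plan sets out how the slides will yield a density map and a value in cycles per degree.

Even staining will be the condition for admitting a retina to analysis. Thick vitreous can be hardest to clear from the centre and horizontal meridian, where it weakens staining. This can fragment a streak and lower its apparent peak two- to threefold while leaving peripheral counts normal. Averaging similarly prepared retinas would preserve that error.

1. We will remove vitreous without scraping the cell layer, recheck the meridian and record remnants, keeping spare eyes in reserve. No removal technique is established as best, so each slide will be judged by its staining.
2. Before counting, we will compare meridional and peripheral cells. Sparse but strongly coloured cells are valid data. Faint fields are missing data, and any overlapping the likely streak or peak will require a replacement retina.
3. Accepted retinas will be counted at about 200 sites, targeting a coefficient of error below 0.1, with peaks resampled at half the grid size.
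4. Acuity will be √D/(2a), for peak density D in cells/mm², a = arctan(1/(2.55r)) in degrees, and lens radius r in millimetres.

We will report separate areas only if they recur in clean, evenly stained retinas.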